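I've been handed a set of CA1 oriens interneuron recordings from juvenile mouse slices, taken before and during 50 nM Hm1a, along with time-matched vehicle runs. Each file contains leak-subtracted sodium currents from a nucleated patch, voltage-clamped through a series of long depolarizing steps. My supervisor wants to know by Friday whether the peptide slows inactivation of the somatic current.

Are long steps a problem here? They can be when I count spikes in an intact neuron, where the rate may stay flat although synaptic input triggers spikes more easily. For that question, I would set synaptic stimulation to 50% firing and hold it fixed through drug application.

These are voltage-clamped patches, though, and the current I'm asked about is measured directly. Neither dendritic amplification nor spike generation enters into it, so steps are the right tool. I'll fit the decay, measure late current relative to peak, and compare the changes with vehicle.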